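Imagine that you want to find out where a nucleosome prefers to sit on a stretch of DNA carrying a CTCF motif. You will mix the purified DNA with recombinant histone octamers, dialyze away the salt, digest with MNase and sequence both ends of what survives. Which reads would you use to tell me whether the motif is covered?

MNase leaves behind whatever DNA a protein shields. In chromatin from cells, CTCF sites can leave central fragments long enough to pass as nucleosomal. Is that the factor or a fragile nucleosome? The answer varies from lab to lab, so there you would plot length against position and check by ChIP.

Now, what went into our tube? We added only DNA and histones, so there is no CTCF to leave a footprint. Take the ordinary 130–200 bp fragments, plot their coverage, and read signal over the motif as histone-bound DNA.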